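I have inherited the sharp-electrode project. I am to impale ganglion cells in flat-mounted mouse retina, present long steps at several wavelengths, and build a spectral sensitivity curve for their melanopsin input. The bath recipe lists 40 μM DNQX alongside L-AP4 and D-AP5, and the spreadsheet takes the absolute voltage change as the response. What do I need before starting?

Voltage recorded in this mixture can still carry OFF signals, probably because some GluK1 kainate receptors remain unblocked. My spreadsheet would count the resulting sustained hyperpolarization as melanopsin. I will add the GluK1 antagonist ACET at 1 μM, which should largely remove that dip and any offset burst, and fit only the slow depolarizations that survive. The evidence is narrow and labs disagree, so I will compare 15-second steps before and after ACET myself. That check needs voltage, since population spike recordings can miss the leak.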